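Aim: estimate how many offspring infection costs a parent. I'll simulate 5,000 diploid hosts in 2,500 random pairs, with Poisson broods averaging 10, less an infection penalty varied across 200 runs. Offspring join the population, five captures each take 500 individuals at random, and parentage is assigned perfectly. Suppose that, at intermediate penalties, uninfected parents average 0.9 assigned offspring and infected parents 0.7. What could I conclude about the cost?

Infection costs a parent roughly two offspring, or about 22% of its brood. The observed gap of 0.2 counts only captured offspring and understates the cost in births about elevenfold.

The reason is that most offspring are never sampled. With broods averaging around nine after the penalty, the population holds roughly 22,500 offspring plus 5,000 parents. Five captures of 500 give each individual about a 9% chance of being caught at least once. Perfect parentage assigns those offspring correctly but cannot recover the rest.

Random capture multiplies both groups' means by that same fraction, so it multiplies their difference too. Dividing 0.2 by 0.09 gives roughly 2.2 offspring, corresponding to broods of about ten and eight. The fraction cancels in a ratio, so 0.7/0.9 directly estimates that infected parents produce about 78% as many offspring.

I should report the proportional cost, or divide each run's difference by its capture probability, and compare the result with the simulated births.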